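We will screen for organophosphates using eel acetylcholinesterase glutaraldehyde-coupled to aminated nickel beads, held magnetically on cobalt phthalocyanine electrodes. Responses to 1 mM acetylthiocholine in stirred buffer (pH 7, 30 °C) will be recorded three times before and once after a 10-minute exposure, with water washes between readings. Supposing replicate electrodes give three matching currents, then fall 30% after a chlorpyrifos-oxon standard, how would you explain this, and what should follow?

Acetylcholinesterase hydrolyses acetylthiocholine to thiocholine, which is oxidised at the electrode with cobalt phthalocyanine as mediator. With substrate, stirring, pH and temperature fixed, the current tracks the amount of active enzyme. Chlorpyrifos-oxon phosphorylates the active-site serine and needs no prior activation. Because that modification is covalent, inhibition persists through a water wash.

Losing enzyme or beads would also lower the current, so could stirring and rinsing explain the fall? The enzyme is covalently coupled and the beads are held by a magnet. More tellingly, the three baseline readings already include the same stirring and washes, and they match. Loosely held material should come off most readily at the start, producing a downward trend. To explain this result, loss would have to be negligible through those cycles and then jump to 30% at the exposure step on every replicate electrode. Ten more minutes under mild conditions makes that implausible.

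The fall is therefore best explained as inhibition by chlorpyrifos-oxon, with about 70% of the enzyme response remaining. The next step is to calibrate with a series of oxon concentrations, keeping the 10-minute exposure and using fresh beads for each, since inhibition accumulates. Plot percentage inhibition, calculated against each electrode's own baseline, against log concentration, and establish the working range and detection limit from the curve and replicate blanks. Then check recovery in spiked samples and report screening results as chlorpyrifos-oxon equivalents.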